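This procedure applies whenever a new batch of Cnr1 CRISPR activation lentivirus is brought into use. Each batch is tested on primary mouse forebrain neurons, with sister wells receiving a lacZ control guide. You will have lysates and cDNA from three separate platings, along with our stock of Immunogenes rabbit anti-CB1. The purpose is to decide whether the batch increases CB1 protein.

1. Record the faint ~45 kDa band as the deciding measurement before blotting. Successful activation usually lifts it around two- to fivefold and leaves the dominant ~33 kDa band almost unaltered. Knockout validation cannot tell you which band will rise, since it tests only dependence on the gene.
2. Blot serially diluted lysate and choose a linear exposure for each band. Saturated signals conceal differences.
3. Normalize each band to loading, then divide by its mean normalized value in the lacZ wells. Do not pool the bands or substitute the darker one, because the unresponsive signal could make a good batch fail.
4. Log both ratios under their apparent masses. Labels such as "immature" or "nonspecific" claim more than is known.
5. Run qPCR and compare direction only. Protein need not increase in proportion to transcript.
6. Before relying on this criterion, confirm it on independent platings and with a different antibody or a functional test. Support for the pattern is narrow and reports from elsewhere vary, so our cultures may behave differently.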